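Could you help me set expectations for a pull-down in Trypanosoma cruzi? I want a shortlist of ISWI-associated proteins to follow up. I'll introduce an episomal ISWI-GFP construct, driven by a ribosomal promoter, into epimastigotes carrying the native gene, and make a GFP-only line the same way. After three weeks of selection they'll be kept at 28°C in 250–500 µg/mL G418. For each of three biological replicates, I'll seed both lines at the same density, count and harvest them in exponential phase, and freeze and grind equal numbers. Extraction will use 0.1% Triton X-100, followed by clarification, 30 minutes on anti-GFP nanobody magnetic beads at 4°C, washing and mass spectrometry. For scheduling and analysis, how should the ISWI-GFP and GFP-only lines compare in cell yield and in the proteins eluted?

Let's start with what we measure. The cell count reflects division and survival under G418, which both lines experience. Could extra ISWI make one line sick? A remodeller in excess could disturb chromatin or compete for partners, but the native gene remains, and selection favours cells with tolerable expression. We also harvest dividing epimastigotes, so a differentiation defect would hardly enter this experiment. To compromise the pull-down, we would need marked arrest or death, and nothing here predicts that. A modest slowdown would show in our counts, and grinding equal numbers would compensate for the yield.

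The mass spectrometer responds to peptides from anything left on the beads. That includes real partners, but also proteins sticking to GFP, nanobody or matrix, such as tubulin, ribosomal proteins and chaperones. Our GFP-only line captures most of this background. It controls less well for proteins bridged to ISWI by DNA, so we should rank histones cautiously, or check them with nuclease.

Could we lose the real signal? Mild Triton alone might leave nuclear material in the pellet, but frozen grinding breaks nuclei, and a short, cold capture favours stable complexes. We only need a reasonable soluble fraction, which a GFP blot of pellet and supernatant will confirm. If ISWI had no recoverable partners, we would see abundant bait peptides over essentially the control background. If the bait itself were missing, we would suspect expression or extraction.

So we should expect similar growth and cell yields, and can schedule both lines in parallel with the same culture volumes. The eluates should share background proteins and GFP, with free GFP possibly more abundant, while the ISWI-GFP samples additionally contain ISWI and a limited set of enriched partners. We shortlist proteins consistently enriched over GFP-only, or exclusive to ISWI-GFP, across the three replicates, and confirm the best by reciprocal pull-down.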